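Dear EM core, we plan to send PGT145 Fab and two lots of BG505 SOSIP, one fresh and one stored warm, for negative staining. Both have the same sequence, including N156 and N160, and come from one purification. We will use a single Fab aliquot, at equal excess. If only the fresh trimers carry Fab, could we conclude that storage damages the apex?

Inactive Fab would be the usual worry, but binding to the fresh lot would clear your shared aliquot.

Bare trimers also raise the question of access, because a sound epitope can seem lost when other subunits crowd it. Certain V2 Fabs appear only on single protomers, probably because they need an occluded-open trimer, loosened but still assembled. Improved neutralization without N156 is their clue, and removing that glycan can bring intact complexes into view.

That explanation requires an antibody whose site is covered by closure. Yours is PGT145, a canonical broadly neutralizing apex antibody that recognizes the closed trimer itself. A well-closed apex is its best target.

So yes, that result would support loss of the native apex during storage. Send both lots as they are. We will stain them identically and compare the fractions of trimers carrying Fab.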